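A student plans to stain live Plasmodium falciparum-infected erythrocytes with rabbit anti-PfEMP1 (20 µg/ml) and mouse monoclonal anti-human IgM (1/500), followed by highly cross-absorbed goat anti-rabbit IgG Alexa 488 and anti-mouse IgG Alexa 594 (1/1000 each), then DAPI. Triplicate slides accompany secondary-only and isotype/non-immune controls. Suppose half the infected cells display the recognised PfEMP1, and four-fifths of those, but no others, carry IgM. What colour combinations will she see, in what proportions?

About 40% of infected cells will show blue parasite nuclei with both green and red surface staining, appearing yellow where the signals overlap. About 10% will be blue and green, and the remaining 50% will be blue alone. Essentially none should be red without green, and uninfected erythrocytes, which lack nuclei, will be unstained.

DAPI marks parasite DNA, Alexa 488 marks PfEMP1 in green, and Alexa 594 marks IgM in red. Half the infected cells display the PfEMP1, and four-fifths of that half carry IgM, giving 40% double-positive and leaving 10% with PfEMP1 only.

Could the anti-mouse secondary bind the rabbit primary and turn those green cells falsely double-positive? That would require appreciable cross-species recognition, which is what cross-absorption removes, so it is very unlikely with these reagents at 1/1000. The same applies to the anti-rabbit secondary. Both were also raised in goat, so they should not bind each other. The controls should show only DAPI, and the three slides should agree with 40:10:50 within counting error.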